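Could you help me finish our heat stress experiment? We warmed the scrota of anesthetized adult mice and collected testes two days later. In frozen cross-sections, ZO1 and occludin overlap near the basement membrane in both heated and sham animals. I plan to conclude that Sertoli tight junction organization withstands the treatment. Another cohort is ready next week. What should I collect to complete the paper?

Writing that conclusion now could pass off a badly broken network as normal. The junctional mesh runs parallel to the tubule wall, so a cross-section reduces it to dots and arcs whether or not it is connected. Your slides support only basal localization. Next week, use one testis per mouse to see the mesh face-on.

1. Peel the tunica albuginea off the fresh testis and separate the tubules in PBS. Process heated and sham samples together.
2. Digest interstitial cells away with 1 mg/ml collagenase for 5 minutes at room temperature, and wash.
3. Fix in PBS containing 1% paraformaldehyde and 2 mM CaCl₂ for 5 hours at 4°C, and wash.
4. Permeabilize in PBS with 0.25% Triton X-100 and 0.05% Tween 20 for 25 minutes, and wash.
5. Block in PBS with 5% BSA, 10% fetal bovine serum and 0.1% Tween 20 for 1–2 hours.
6. Stain overnight at 4°C for ZO1, adding WT1 to identify Sertoli nuclei. Wash, apply secondaries for 1–2 hours, wash and mount whole. Validate antibodies other than ZO1 on sham tubules.
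7. Acquire confocal stacks through the near junctional layer and make maximum-intensity projections. Leave out the far wall, which could conceal breaks.

Shams must show connected borders; otherwise suspect the preparation. Examine several regions per mouse because junctions remodel with stage. The fraction of Sertoli cells with unbroken outlines per mouse is a sensible but unvalidated score.

Section the other testis for claudin-11, claudin-3 and JAM1, since the last two can move while ZO1 stays basal. Continuous ZO1 proves neither membrane contact nor sealing. Those require electron microscopy and interstitial sulfo-NHS-LC-biotin injection in separate testes, respectively. Finally, heat kills germ cells, which may itself change the pattern, and sensitivity to mild defects is unknown.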